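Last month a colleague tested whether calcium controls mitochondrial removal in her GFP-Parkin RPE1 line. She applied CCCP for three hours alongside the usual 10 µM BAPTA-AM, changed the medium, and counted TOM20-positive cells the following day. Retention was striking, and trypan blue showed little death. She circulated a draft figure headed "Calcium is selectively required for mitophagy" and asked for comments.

The counts may be sound, but the word "selectively" is unsupported. In this cell type, 10 µM BAPTA-AM can halt autophagic turnover generally. A living cell in that state excludes trypan blue and keeps its mitochondria, exactly as hers did.

She should repeat the treatment with vehicle and with 2.5, 5 and 10 µM chelator, both in resting cells and under CCCP, without altering the loading procedure. Every condition needs a twin well given 200 nM bafilomycin A1 for roughly two hours. On an LC3 blot corrected for loading, the extra LC3-II in that twin is the flux. Any dose that clearly shrinks this increment relative to vehicle must be dropped from the argument, however impressive its images.

She can then recount TOM20-positive cells at a dose that passes. I would expect 5 µM to give milder retention with flux largely preserved, though that window is thinly documented and her own blots must confirm it. Should retention vanish at every dose that spares flux, the heading has to go.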